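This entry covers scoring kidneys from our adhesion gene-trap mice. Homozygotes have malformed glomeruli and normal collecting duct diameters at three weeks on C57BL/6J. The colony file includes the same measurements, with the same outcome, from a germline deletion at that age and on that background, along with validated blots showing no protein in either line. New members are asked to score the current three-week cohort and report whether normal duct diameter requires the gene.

Normal tissue in a trap mutant arises either because the gene is unnecessary there or because splicing around the cassette leaves enough protein. The second possibility matters for unvalidated traps. Ours matches a verified deletion on these readouts, so proceed normally.

1. Use the existing line, because a validated trap needs no replacement.
2. Score blind against wild-type littermates, because this controls bias, age and background.
3. If the ducts are again normal, report that their diameter at three weeks does not require the gene, because the deletion supports that reading.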